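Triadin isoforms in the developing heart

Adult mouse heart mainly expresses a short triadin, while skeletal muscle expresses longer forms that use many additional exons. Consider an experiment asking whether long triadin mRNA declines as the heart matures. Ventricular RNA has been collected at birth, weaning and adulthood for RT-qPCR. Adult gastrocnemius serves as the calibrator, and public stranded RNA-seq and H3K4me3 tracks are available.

The essential design choice is to place the forward primer upstream of the Trdn-as promoter, which lies within the triadin gene. Besides its antisense lncRNA, this promoter yields a sense RNA in heart, beginning with an unannotated exon and continuing through the host's 3′ exons. Primers in those exons sum two transcripts, so an apparent developmental trend could belong to either. Strand-specific reverse transcription is no remedy, because both are sense RNAs.

First, locate the cardiac terminal exon and the internal H3K4me3 peak, trusting these landmarks over exon numbers. Regard every exon beyond the new sense start as shared. Next, amplify from the last sequence common to cardiac and skeletal isoforms, near exon 8, into the first skeletal-specific exons, near 9–10. Require a spliced product, as antisense transcription extends this far.

Finally, run a distal assay in parallel. For each assay, Q = E^(Cq of gastrocnemius − Cq of ventricle), where E is the amplification factor per cycle. A distal Q far above the upstream Q points to internal initiation, whose contribution is unquantified and should be checked at each age. Distinguishing TRISK95 from TRISK51 additionally requires long-range PCR, long reads or protein data.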